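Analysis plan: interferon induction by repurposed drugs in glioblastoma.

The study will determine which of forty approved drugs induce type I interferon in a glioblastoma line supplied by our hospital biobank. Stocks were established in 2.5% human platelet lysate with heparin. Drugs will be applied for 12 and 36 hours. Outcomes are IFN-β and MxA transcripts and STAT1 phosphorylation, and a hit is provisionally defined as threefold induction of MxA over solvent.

The baseline will be validated before hits are called. Even 2.5% lysate can activate interferon signalling, so solvent controls could conceal induction or reflect primed cells. Published support is limited to one line and one product used with heparin.

Cells will be divided at first passage among lysate, 10% fetal bovine serum (FBS), and FBS with heparin, provisionally for three passages. Three independent, density-matched, unstimulated cultures per medium will be sampled at both timepoints.

All transcript values will share one calibrator. ΔΔCt will equal sample ΔCt minus heparin-free FBS vehicle ΔCt, with expression reported as 2^(−ΔΔCt). Calibrating within each medium would set every baseline to one. Phospho-STAT1 will be assessed alongside total STAT1 and a loading control.

Screening will use banked cells in one FBS lot, once the baseline is low across passages and responses to interferon and transfected poly(I:C) are confirmed. Persistent activation will prompt longer adaptation or sourcing of lysate-naive stock. Lysate will be retained only if baselines are equally low and responses similar.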